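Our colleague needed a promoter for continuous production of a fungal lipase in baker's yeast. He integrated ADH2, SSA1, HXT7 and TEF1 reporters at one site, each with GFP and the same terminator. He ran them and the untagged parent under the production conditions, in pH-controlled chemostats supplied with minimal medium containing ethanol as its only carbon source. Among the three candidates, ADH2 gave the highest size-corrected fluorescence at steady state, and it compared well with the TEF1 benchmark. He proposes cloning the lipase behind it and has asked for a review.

The proposal is sound, and he should go ahead with ADH2.

There is one familiar way for this choice to fail. A promoter is ranked in ethanol-grown cells and then used in an unfed glucose batch in minimal medium, where it must switch on as the sugar disappears. ADH2 can fall short by more than an order of magnitude there, and one would start instead with HXT7 for a one-day run or SSA1 for a two-day run. His vessels, however, receive ethanol continuously. The cells grow steadily without a diauxic shift, both in the screen and in production.

The work can therefore be approved on the ordinary checks.

1. The constructs must be comparable. His shared integration site and terminator ensure that copy number and position do not explain the differences.

2. The controls must be grown in parallel. TEF1 supplies a familiar benchmark, and the untagged parent supplies the autofluorescence.

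3. The samples must represent production. Steady-state samples at the production pH, feed and dilution rate do so, and there is no glucose exhaustion to locate.

4. The signal must be corrected for cell size and complexity. His records should show 5,000 to 10,000 cells read immediately after sampling, with N = FL / sqrt(FSC × SSC) calculated from mean fluorescence, forward scatter and side scatter. The figure to report is 100 × (N / Nref − 1), where Nref is the parent's value.

5. The winner must be strong when product is being collected. ADH2 meets that requirement in his data.

6. The choice must be confirmed with the real gene. He should place the lipase behind ADH2 and the second-best candidate, then compare biomass and lipase titre. Healthy growth alone would not show that enzyme is being made.

Only the last step calls for new bench work. The screen does not need repeating.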